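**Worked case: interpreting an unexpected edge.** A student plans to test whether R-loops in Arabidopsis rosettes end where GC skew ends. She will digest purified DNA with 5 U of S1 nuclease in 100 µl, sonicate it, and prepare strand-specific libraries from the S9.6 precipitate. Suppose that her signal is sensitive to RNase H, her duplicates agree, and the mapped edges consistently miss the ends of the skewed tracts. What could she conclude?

**Analysis.** The student observes a digestion product and wishes to describe the structure that existed before digestion. Such an inference requires a reagent that distinguishes sharply between what is to be discarded and what is to be kept. One that discriminates poorly can yield a highly reproducible product with the wrong dimensions.

Here the displaced DNA strand is to be discarded, and the RNA–DNA hybrid kept. Her controls show that the signal depends on hybrids and that the procedure repeats, but neither locates the original junction. S1 is known to shift boundaries and reduce the fidelity of strand-specific maps. Injury to the hybrid is the suggested cause, though it remains unproven. She might therefore reject a true correspondence with GC skew, and can conclude only that her fragment ends fail to match it.

**Resolution.** She should replace S1 with mung bean nuclease, which removes the displaced strand and severs the junction while leaving most hybrid intact. The conditions are 5 U of TaKaRa enzyme in 100 µl, overnight at 37 °C, followed by phenol-chloroform extraction and sonication to about 250 bp. As a positional control, she should digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then precipitate and sequence it. If its reads start at the known junction, she can compare her genomic read-start pileups with the skewed tracts.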